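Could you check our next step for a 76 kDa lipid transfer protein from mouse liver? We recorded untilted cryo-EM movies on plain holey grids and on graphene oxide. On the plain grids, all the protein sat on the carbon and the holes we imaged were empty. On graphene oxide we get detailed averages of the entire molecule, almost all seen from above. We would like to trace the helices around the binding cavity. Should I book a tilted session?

A model built from those top views alone could misplace helices, because the density will be smeared along the beam. Yes, book the session.

Reclassifying old movies comes first when unsupported ice yields mostly partial molecules, which can conceal intact ones in useful orientations. Your holes held no protein, so there is nothing to recover.

Record a small batch on graphene oxide at 30–35°. Tilting sacrifices signal and does not always help proteins this small, so extend the run only if new views show secondary structure and the map improves.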